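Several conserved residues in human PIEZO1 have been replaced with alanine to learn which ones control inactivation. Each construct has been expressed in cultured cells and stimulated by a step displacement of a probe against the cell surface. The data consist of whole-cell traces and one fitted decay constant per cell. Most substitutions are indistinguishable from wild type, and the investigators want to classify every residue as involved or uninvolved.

**Question 1. Can the normal-looking substitutions be classed as uninvolved?**

They cannot yet. Constant displacement does not deliver constant force, because the cell relaxes. Part of the decay is probably deactivation as the load fades, allowing a strongly impaired mutant to keep a wild-type time constant. A larger sample does not repair this. Every construct, especially each apparent negative, needs pressure clamp, ideally as the primary assay.

**Question 2. How is that measurement made?**

1. Zero the resting potential with a high-potassium bath and hold a cell-attached patch at −60 mV.
2. Give 500 ms suction steps in 5 mmHg increments up to about −80 mmHg. Precede each with one second at +5 mmHg, and allow up to ten seconds for recovery.
3. Fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor. This reveals sensitivity shifts.
4. Choose three near-saturating pressures, usually −50 to −60 mmHg, and average peak divided by end-of-step current.
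5. Compare statistically with matched wild type. Values near 5 are typical of wild type, and values near 2 suggest impairment.

**Question 3. What else is required before assigning a residue?**

Patches adapt too, so test whether channels can reopen. Record a −60 mmHg peak, allow recovery, and record another immediately after 500 ms at −20 mmHg. Divide the latter by the former. Wild type loses roughly half its response, whereas an impaired mutant keeps most.

Also run trains of six 250 ms pulses at −60 mmHg, varying gaps from 50 to 1000 ms between trains. Peaks that fail to shrink imply little inactivation or very fast recovery.

Declare inactivation normal only when suction-evoked decay and availability both match wild type. Name the stimulus, since poking and stretch may gate the channel differently. Results from different laboratories are not uniform, so test the disagreement yourself with an established inactivation mutant.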